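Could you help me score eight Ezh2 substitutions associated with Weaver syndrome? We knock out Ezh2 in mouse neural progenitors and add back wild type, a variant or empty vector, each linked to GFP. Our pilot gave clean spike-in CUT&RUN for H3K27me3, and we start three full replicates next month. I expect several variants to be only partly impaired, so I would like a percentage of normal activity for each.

Your signal comes from two enzymes, EZH2 and EZH1, which share their PRC2 partners. EZH1 protein can rise after EZH2 knockout and fall again when EZH2 returns, whether active or not. Empty-vector cells may therefore carry background methylation that your variant arms lack, and subtracting it would understate partial activity.

Before starting, add a catalytically dead rescue, using the mouse equivalent of human Y731F after checking isoform numbering. That arm is your zero.

1. Run all arms together with control-guide cells, which wild-type rescue should resemble.
2. Sort for matched, near-endogenous expression.
3. Blot EZH2 and EZH1 throughout, and confirm each construct's assembly by co-immunoprecipitation.
4. Sum normalized signal over fixed targets, then calculate 100 × (variant − dead)/(wild type − dead) per replicate.
5. Report empty vector on that scale.

Flag unstable or non-assembling variants and compare them with empty vector, since lingering EZH1 could imitate activity.

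The evidence is limited to one human line, and EZH1's role is correlative. If both baselines coincide in your progenitors, either will serve.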